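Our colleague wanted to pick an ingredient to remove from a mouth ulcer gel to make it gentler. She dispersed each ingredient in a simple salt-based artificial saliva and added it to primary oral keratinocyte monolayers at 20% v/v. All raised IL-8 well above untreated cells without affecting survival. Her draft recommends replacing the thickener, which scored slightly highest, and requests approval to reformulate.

Titrate ingredient-free saliva before approving any reformulation. The salts alone can raise IL-8 tenfold or more in healthy monolayers, which could explain the shared increase and obscure real differences. Compare 1, 2.5, 5, 10 and 20% with medium, and select the highest level whose blank-to-medium ratio stays within a tolerance preset from control variability. Retest every ingredient at that level, ranking by treated divided by matched blank. If no level passes, use medium as the vehicle or qualify 3D tissue, whose IL-8 appears less responsive to saliva.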